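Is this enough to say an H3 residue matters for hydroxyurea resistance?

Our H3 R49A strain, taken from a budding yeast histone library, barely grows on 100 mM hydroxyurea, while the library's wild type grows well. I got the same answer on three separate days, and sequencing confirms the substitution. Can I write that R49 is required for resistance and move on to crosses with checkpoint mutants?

For now, write only that the library strain is sensitive. Your repeats share one stock, and sequencing the allele misses both mutations elsewhere and diploidization. Even striking sensitivity can disappear when an allele is remade, so rebuilding is the deciding experiment.

1. Take a haploid with one H3-H4 locus intact and the other replaced by a marker different from your cassette's.
2. Transform in the marked R49A cassette, select its marker, and screen for loss of the old one. Verify by flanking PCR and sequencing.
3. Cross in the deletion of the second locus. Make the wild-type control by the same route.
4. Confirm ploidy, freeze several independent isolates promptly, and spot them with and without hydroxyurea. A rebuilt mutant may be sick even without the drug.

If sensitivity returns and follows R49A through tetrads, make your claim. Should you want to cross the original stock meanwhile, first compare its DNA content with known haploids and diploids by flow cytometry, because diploidized stocks still mate.

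The evidence for such discrepancies covers few mutants, so yours may well hold up.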